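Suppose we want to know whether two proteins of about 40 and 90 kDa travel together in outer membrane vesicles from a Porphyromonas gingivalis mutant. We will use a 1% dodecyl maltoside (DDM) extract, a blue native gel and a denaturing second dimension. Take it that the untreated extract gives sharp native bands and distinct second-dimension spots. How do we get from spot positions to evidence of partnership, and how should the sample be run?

Begin with what sets a spot's position. In the native gel, an intact complex travels some distance x. SDS then separates its subunits, and each travels a distance y at right angles to the first run, according to its own size. Assuming that the complex survives extraction and the first run, its two subunits must appear at (x, y₁) and (x, y₂). Partners therefore share a vertical line.

That inference is useful only when x is well defined. DDM extracts of P. gingivalis vesicles are prone to smearing on direct loading, which spreads each protein over many values of x and can conceal even a plentiful complex. This is why they are normally diluted in buffer with 0.5% DDM and reconcentrated once on a 100 kDa ultrafilter.

Here, however, the untreated material gives sharp bands and distinct spots. Each protein already has a readable x, and a wash would have no smear to remove. The ordinary procedure follows.

1. Keep the extract cold and measure its protein concentration so that loads are reproducible.
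2. Add Coomassie G-250 just before loading, starting with 0.5 µl of a 5% stock per 20 µl.
3. Run the blue native gel with native size markers alongside.
4. Cut out the lane, equilibrate it in SDS sample buffer and lay it across a denaturing gel.
5. Run and stain that gel, then identify the two proteins by mass spectrometry of the excised spots.
6. Compare the centres and shapes of their spots along the native axis.

Matching positions and shapes support a shared complex, although separate complexes can migrate together by coincidence. Clearly different positions give no support for association under these conditions.

Load this extract directly and read the alignment in the usual way.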